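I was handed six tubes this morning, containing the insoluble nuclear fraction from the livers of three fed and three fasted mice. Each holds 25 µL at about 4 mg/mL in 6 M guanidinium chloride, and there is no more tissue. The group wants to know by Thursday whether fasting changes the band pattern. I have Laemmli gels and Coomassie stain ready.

Protein in guanidinium can still enter a gel even while dodecyl sulfate precipitates in the wells, so I needn't risk these scarce samples on cleanup. I'll dilute aliquots twofold, putting them all at 3 M, boil with a quarter volume of 5× Laemmli buffer, and load immediately. I'll stay at 80 V until I see both precipitate and dye within the stacker. Then I'll cut the power, rinse the wells, change the running buffer, and continue. This is only lightly tested, so I'll first check known proteins with and without guanidinium.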